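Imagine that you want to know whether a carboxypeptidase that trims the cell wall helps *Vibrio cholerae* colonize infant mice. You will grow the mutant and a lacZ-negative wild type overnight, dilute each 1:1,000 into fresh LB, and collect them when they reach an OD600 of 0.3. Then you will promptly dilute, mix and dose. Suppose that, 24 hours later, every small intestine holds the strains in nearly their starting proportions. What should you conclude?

Most of you would calculate a competitive index, see that it is about 1, and say that the enzyme matters little for colonization in this assay. Here you would be right.

Recall when that reading goes wrong. If the cells entering the mouse come directly from an overnight culture, they are in stationary phase. A *V. cholerae* envelope mutant dosed that way can look almost normal, even though it would finish some 50-fold behind if dosed while growing.

Now follow our cells from flask to mouse. The overnight culture is only a starter. After a thousandfold dilution and several doublings in fresh broth, both strains are growing exponentially when we collect them. They are actively remodeling their walls, and they have left the general stress resistance of stationary phase behind. Neither proposed source of protection is there to flatter the mutant.

So divide each animal's mutant-to-wild-type ratio by the input ratio, take the geometric mean, and report that this carboxypeptidase contributes little to colonization of the infant mouse small intestine at 24 hours.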